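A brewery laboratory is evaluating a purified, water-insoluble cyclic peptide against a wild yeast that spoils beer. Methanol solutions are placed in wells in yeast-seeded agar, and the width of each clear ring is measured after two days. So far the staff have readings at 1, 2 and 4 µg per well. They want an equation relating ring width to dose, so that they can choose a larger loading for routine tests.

The peptide passes from methanol into watery agar, so the mass loaded need not equal the mass free to diffuse.

A ring ends where concentration just reaches the inhibitory level as the lawn establishes. Concentration falls with distance x roughly as C₀ exp(−x²/4Dt), where C₀ is the source concentration, D the diffusion coefficient and t the time. Setting this equal to the inhibitory level Cᵢ gives x² = 4Dt ln(C₀/Cᵢ). If solubility caps C₀, the ring reaches a plateau.

This assumes that extra loading never reduces mobile peptide or makes cells less sensitive. Nothing guarantees that, and a hydrophobic peptide's ring can vanish at tenfold its optimum dose. The evidence is narrow and bacterial, and the cause is unknown, so yeast needs its own check.

It follows that the upper end must be measured. Apply 0.05, 0.5, 5, 50 and 100 µg in equal volumes, then add twofold steps around the widest ring. Verify high blanks beside an active dilution of the same solution. Report both limits and the optimum, fit only the rising portion, and load near the optimum.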